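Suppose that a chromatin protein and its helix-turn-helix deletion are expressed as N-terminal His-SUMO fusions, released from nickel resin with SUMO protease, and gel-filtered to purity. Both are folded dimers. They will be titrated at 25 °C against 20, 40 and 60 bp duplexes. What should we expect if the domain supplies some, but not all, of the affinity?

A deletion might unfold the protein or separate its subunits, but both versions are folded dimers. The design does seem to combine an attachment with a mutation, and attachments can mask working surfaces. In leaves, a fluorescent fragment can hide one location of a small protein, possibly by covering its targeting signal. Likewise, a shared tag can selectively weaken a truncation and make the missing domain seem required.

That needs the tag to be present during binding. SUMO protease cuts precisely after SUMO, so these proteins reach the assay untagged.

Read the titrations in the ordinary way. Expect the deletion to bind with a higher dissociation constant, perhaps only on the longer duplexes, and report that the domain contributes at those lengths.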